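Lysine hydrochloride is added to stop glutaraldehyde from cross-linking a material any further. Judged by the colour that develops, a middling dose reacts fastest, and a large surplus is slower, probably owing to the salt it carries. Remember the general pattern: a setting that helps at first may hurt when increased further.

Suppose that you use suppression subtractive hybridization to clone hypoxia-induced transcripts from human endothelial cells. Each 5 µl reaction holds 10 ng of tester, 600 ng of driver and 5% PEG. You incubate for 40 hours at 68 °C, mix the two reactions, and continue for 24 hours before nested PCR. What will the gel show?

Look for the variable that has been set high on the assumption that more is better, since its side effects may now outweigh its benefit. The parts line up as follows, in pattern only.

| Quenching | Subtraction |
|---|---|
| Lysine dose | First hybridization time |
| Salt, the probable hindrance | Loss of single strands |
| Slower colour formation | Stalled formation of hybrids with both adapters |

Only those hybrids amplify exponentially, so expect an empty lane, however well the cells respond. At constant PEG, passing roughly 18 hours can remove the library altogether.

The chemist simply lowers the dose, but you can retain the better enrichment of a long first step by driving the second harder. Mix without denaturing, then add 2.5 µl of 55% PEG to the 10 µl. At the resulting 15%, the leftover strands are effectively more concentrated and resume pairing during the final 24 hours.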